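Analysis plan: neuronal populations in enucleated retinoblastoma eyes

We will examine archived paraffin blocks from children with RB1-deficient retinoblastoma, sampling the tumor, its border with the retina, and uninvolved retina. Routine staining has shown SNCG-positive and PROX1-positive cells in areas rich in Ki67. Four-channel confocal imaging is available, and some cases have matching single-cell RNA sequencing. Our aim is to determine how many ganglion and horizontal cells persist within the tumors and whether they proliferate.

Every section used for counting will carry a cone-lineage marker alongside a nuclear stain, Ki67 and one neuronal marker. Cone-like tumor cells can express several ganglion and horizontal markers and would otherwise be counted as dividing neurons. A second neuronal marker may share this fault, and an adjacent tumor section cannot identify individual cells.

1. We will test SNCG and RBPMS for ganglion cells, and PROX1 and LHX1 for horizontal cells, in separate panels.
2. We will try RXRγ as the cone marker in uninvolved retina. If it removes normal ganglion cells from the count, we will try CRX or OTX2. The chosen marker must label the tumor.
3. Scorers will follow each cell through a z-stack and assign cytoplasmic staining to its own nucleus. Neuronal-marker-positive cells will be classed as candidate neurons if cone-negative and as cone-like if cone-positive. Ki67 will be scored in both classes.
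4. Contamination will equal double-positive cells divided by all cells positive for the neuronal marker. We will calculate it for each antibody in tumor and uninvolved retina, and favor antibodies with low values.
5. The cycling fraction will equal Ki67-positive candidates divided by all candidates. Absolute counts and sampled area will be reported for each eye, since tumor expansion lowers neuronal percentages by itself.
6. Where layers survive, we will record position and flag apparent ganglion cells in the photoreceptor layer.
7. Cycling candidates will be investigated with an additional panel containing VSX2, because progenitors can express PROX1.
8. Sequencing data will be cleared of doublets and annotated using many genes. Where they disagree with staining, we will look for our markers in the proliferating cone cluster.

The evidence for co-expression comes mainly from organoids, with support from patient tumor transcripts, and this scheme is unbenchmarked. We will therefore measure the overlap in each specimen. Low neuron counts alone will not distinguish blocked differentiation from earlier death.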